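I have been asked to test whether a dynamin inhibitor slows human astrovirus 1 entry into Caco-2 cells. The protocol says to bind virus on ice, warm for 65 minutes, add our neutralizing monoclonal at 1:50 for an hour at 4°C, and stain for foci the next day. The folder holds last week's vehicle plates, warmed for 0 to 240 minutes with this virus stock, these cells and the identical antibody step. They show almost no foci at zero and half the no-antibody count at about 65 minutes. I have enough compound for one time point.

Before spending the compound, I want to know where the 65 minutes came from. A warming interval becomes unreliable when it is borrowed from another kind of measurement, such as genome release, or from another antibody. Astrovirus can take much longer to escape neutralization than to release its genome, even though uptake comes first. With polyclonal serum I would expect to wait about two hours, and stopping early could leave too few control foci to show inhibition.

Here the interval comes from our own curve, with the same virus, cells, antibody and exposure conditions. The samples fall on both sides of half-escape, and the nearly empty time-zero wells show that the antibody neutralizes bound virus. Nothing has been borrowed, so I have no reason to recalibrate.

I will warm for 65 minutes as written. Inhibitor and vehicle will each get replicate wells with and without antibody, and for each I will divide foci with antibody by foci without it. Vehicle should land near 0.5, and slower entry will show up as a lower fraction.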